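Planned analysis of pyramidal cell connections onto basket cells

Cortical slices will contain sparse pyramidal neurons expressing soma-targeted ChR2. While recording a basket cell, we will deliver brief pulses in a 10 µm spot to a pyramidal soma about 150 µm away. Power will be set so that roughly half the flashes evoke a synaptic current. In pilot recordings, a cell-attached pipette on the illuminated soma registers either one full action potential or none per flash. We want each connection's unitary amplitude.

We will use the conventional average of successful responses at the chosen power. Near-threshold light is a concern when it falls on the presynaptic terminal, where slow depolarization may produce late, miniature-sized release. In that arrangement, amplitude should come from the plateau of a recruitment curve. Here the light falls on a distant soma, and a full spike propagates to resting terminals, so no such calibration is needed.

Sweeps will be sorted by the cell-attached record. Those without a spike are stimulation failures and will be excluded. The rest will be aligned to the spike, because its timing after the flash can vary. Spikes without a current will count as transmission failures.

For each pair, we will report mean success amplitude, mean amplitude over all spikes, transmission failure rate and spike-to-current latency.

Reports of the terminal effect are themselves mixed, and these sweeps allow a simple check here. Currents should follow spikes at a short, fixed delay, and spikeless sweeps should show no evoked current. Pairs meeting these routine criteria will be analyzed without correction.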